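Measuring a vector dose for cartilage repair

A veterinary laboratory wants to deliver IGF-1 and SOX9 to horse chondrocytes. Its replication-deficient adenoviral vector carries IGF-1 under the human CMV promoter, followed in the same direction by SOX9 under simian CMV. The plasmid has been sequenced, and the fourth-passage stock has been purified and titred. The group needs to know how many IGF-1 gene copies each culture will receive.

Titre cannot supply this number. Although only about 61% identical, human and simian CMV promoters can recombine as the virus grows, removing the gene between them. Genomes lacking IGF-1 still grow and count towards titre, while the plasmid stays correct. Loss can be nearly complete within three passages, so assume that intact genomes may be scarce until you have tested them.

Extract DNA from the purified stock and digest it beside the plasmid, using enzymes that release IGF-1 on its own fragment. Look for new bands and for fading of that fragment relative to backbone bands. Then measure IGF-1 and backbone copies by quantitative PCR:

Retained fraction = (IGF-1/backbone in virus) ÷ (IGF-1/backbone in plasmid).

Multiplying the backbone dose by this fraction gives the IGF-1 dose, which is an upper limit on intact genomes.

If loss is substantial, rebuild with unrelated promoters, such as human CMV and EF1α, and different polyadenylation signals. A diverged CMV homologue is not a safe partner. The evidence is too limited to predict a deletion rate, so assay the replacement too.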